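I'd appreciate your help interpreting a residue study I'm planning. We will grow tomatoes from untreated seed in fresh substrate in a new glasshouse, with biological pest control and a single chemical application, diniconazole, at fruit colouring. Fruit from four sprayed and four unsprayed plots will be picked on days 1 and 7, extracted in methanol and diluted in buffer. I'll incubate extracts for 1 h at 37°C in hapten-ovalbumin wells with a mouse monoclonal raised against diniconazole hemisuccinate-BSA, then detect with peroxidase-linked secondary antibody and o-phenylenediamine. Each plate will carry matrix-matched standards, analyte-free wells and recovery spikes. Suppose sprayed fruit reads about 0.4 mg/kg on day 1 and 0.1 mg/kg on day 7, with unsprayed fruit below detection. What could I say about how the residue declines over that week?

Let's first ask what else could compete for our antibody. A close relative such as uniconazole might well bind, but it would have to be on the fruit in appreciable amounts. We have untreated seed, fresh substrate, a new glasshouse and only one chemical application, so there is no plausible source. The unsprayed fruit also reads below detection, while the matrix-matched standards and spikes cover interference from tomato extract.

Next, could the fruit simply be growing and diluting the residue? We would need a fourfold gain in mass to explain the whole drop. Tomatoes that have begun to colour are close to their final size, so growth should contribute little when we pick fruit from that same cohort.

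We can therefore say that the diniconazole concentration fell by about 75% between days 1 and 7. That is two halvings in six days, giving a half-life of roughly three days, or a rate constant of about 0.23 per day, if we assume first-order decline. Two sampling dates cannot establish the shape of the curve, so we should report this as an apparent dissipation half-life under these glasshouse conditions, covering all routes of loss.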